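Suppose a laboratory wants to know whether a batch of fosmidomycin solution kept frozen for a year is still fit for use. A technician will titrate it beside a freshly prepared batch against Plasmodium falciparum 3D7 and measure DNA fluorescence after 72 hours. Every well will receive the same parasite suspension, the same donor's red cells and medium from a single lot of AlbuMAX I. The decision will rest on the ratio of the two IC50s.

Before comparing fosmidomycin IC50s, ask whether the parasites had the same opportunity to salvage lipid. Their prenol kinase partly compensates for the drug's inhibition of isoprenoid synthesis. In NF54 cultures containing 10% human plasma, lipid removal produces an approximately threefold fall in IC50. Values obtained with different supplements can thus disagree even when the drug is identical.

In this example, both solutions meet the same line, red cells and medium lot at the same time. Kinase-dependent protection does occur in AlbuMAX I, and whether it comes from the medium, the red cells or the parasite's own recycling is unresolved. All three are shared here, so none can create a difference between the batches. The standard procedure is appropriate.

1. Decide beforehand how large a loss of potency is acceptable, taking account of the assay's usual precision.
2. Thaw and mix the stored solution, and prepare the fresh one at the same nominal concentration.
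3. Make matching serial dilutions that span the expected IC50, placing both series on each plate so that plate variation affects them equally.
4. Add the parasite suspension. Include untreated wells to define full growth and uninfected red cells to define background.
5. Incubate for 72 hours, read the fluorescence, subtract background and fit each curve.
6. Divide the stored batch's IC50 by the fresh batch's IC50. Repeat in independent runs, always forming the ratio within a run.
7. Record the line and the albumin lot and concentration, since the absolute values belong to those conditions.

No delipidated arm or knockout line is required. A ratio near one indicates retained activity, while a ratio consistently above one indicates that the stored solution is weaker. Keep the stored batch if the ratio falls within the chosen limit, and replace it if it does not.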